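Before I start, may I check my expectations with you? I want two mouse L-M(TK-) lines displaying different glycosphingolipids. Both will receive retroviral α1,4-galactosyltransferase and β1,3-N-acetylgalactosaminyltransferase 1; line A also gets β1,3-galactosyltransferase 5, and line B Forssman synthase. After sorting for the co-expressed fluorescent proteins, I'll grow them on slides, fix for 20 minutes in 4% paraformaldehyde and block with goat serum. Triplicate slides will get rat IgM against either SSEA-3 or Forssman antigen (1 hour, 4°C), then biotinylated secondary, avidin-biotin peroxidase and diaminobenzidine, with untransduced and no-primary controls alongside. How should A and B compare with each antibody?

Let's draw the pathway first. The two shared enzymes take lactosylceramide to Gb3 and then Gb4. In A, we add β1,3-galactose to make Gb5, which is SSEA-3. In B, we add α1,3-N-acetylgalactosamine to make Forssman glycolipid. Paraformaldehyde without a solvent or detergent step should leave these lipids in place.

The brown deposit reports peroxidase, ideally held wherever antibody has bound a sugar epitope. Could that sugar be on a protein? β1,3-Galactosyltransferase 5 does act on glycoproteins, but the SSEA-3 antibody recognises the globo core, so a terminal galactose alone won't do. Forssman synthase likewise needs a suitable acceptor, and Gb4 is its usual one. For proteins to explain the staining, they would need to carry plenty of globo-like chains, whereas these enzymes build that core mainly on lipid. A minor contribution is possible, but it is unlikely to change the pattern.

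We should also consider the shared precursor. SSEA-3 antibodies can react weakly with Gb4 and related structures, so B might show a faint tint. To erase the contrast, that binding would have to rival binding to the preferred antigen, which is unlikely.

Now suppose neither product were made. We would see weak or absent staining, with no reciprocal pattern. Endogenous biotin or peroxidase would show in the no-primary slides, and native antigen in the untransduced cells. Neither would make the two lines swap places when we swap rat IgM primaries.

So we expect A to stain clearly for SSEA-3 and remain at background for Forssman, and B to stain clearly for Forssman with little or no SSEA-3 signal. Controls should be essentially negative, and intensity may vary between sorted cells. That pattern would support the intended glycolipid display, and you can proceed as planned.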